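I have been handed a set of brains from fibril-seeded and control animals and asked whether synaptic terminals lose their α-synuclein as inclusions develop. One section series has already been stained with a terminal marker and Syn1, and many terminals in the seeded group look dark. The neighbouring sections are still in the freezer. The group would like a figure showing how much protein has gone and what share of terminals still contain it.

Can I trust a dark terminal? Syn1 recognises residues 91–99, bordering the fibril core, so aggregated protein could be sitting there unseen. Dropping pSer129-positive terminals would not settle that. I need a distant epitope, such as residues 130–140, which Syn9027 binds.

For every animal, I'll stain adjacent series with the marker plus one antibody each. I'll put pSer129 on a third, since it could compete with the C-terminal antibody. Then I'll segment on the marker, subtract background, average per animal, and calculate 100 × (1 − seeded mean / control mean) for each antibody.

The requested share of terminals worries me most. Two antibodies can roughly agree on dimming while one calls most terminals negative and the other calls most positive. I'll therefore lead with both intensity estimates. For the fractions, I'll fix each threshold from its own negative control, check that the antibodies agree in control animals, and try other cutoffs.

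If both signals fall, depletion is supported. Extra loss with Syn1 gets written up only as possible masking, because that explanation is unproven and affinity could also contribute.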